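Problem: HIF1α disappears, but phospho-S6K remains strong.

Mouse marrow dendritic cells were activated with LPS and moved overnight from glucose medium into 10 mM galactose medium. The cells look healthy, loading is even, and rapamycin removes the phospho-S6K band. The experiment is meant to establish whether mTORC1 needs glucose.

Repeat with 0–2 mM glucose and no replacement sugar, alongside a 10 mM glucose control. Switch after 8 hours of LPS, use dialysed serum, and collect about 20 hours later. Expect pS6K to drop and pACC, which reports AMPK, to rise. Confirm that the cells are viable.

Your persistent band is normal for galactose. Nitric oxide production stops and respiration rebounds, leaving AMPK off and mTORC1 running. HIF1α is lost anyway because it has a separate need for glucose. Neither band tells you how mTORC1 responds to glucose scarcity.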